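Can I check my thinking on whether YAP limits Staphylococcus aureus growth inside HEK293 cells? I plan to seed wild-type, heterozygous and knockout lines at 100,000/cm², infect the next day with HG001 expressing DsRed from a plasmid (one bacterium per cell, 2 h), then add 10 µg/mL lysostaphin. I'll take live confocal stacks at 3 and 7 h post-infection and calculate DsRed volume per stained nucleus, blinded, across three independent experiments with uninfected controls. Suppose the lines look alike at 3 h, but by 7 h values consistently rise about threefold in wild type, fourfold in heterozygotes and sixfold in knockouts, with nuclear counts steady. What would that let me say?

Let's write down what fluorescent volume relies on. It works for bright objects of fairly constant size that keep their label and occupy more space as they multiply. Staphylococci fit well, being roughly one-micrometre cocci that grow in clusters. DsRed also needs oxygen to mature, which a cultured monolayer supplies.

Could volume still part company with living bacteria? DsRed is stable, so dead cocci can linger, while slow maturation dims growing ones and optical blur enlarges small objects. To explain sixfold against threefold, though, we'd need twice as much volume per bacterium in knockouts, arising within four hours from matching starting values. We have the same strain, plasmid and optics throughout, and only about 1.6 to 2.6 doublings, leaving little room for differential plasmid loss. Dead bacteria don't make new biomass, and blur tends to understate growth in tight clusters. These effects could shift the exact ratios, but are unlikely to create the ordering.

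Next we ask whether we're measuring the right compartment and denominator. Lysostaphin at 10 µg/mL, left in the medium, rapidly lyses extracellular staphylococci, so outside growth should contribute little. Host cell loss could inflate volume per nucleus, but we'd need to lose about half the knockout nuclei, and our counts are steady.

So we can say that YAP loss increases intracellular accumulation of S. aureus between 3 and 7 h, supporting your reading that YAP limits net growth in these cells. Similar 3 h values argue against different uptake, and the intermediate heterozygote fits a gene-dose effect. We'd report a roughly twofold greater expansion of bacterial fluorescent volume in knockouts. The experiment leaves open whether YAP slows division or promotes clearance, and restoring YAP would be the natural next step to secure the attribution.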